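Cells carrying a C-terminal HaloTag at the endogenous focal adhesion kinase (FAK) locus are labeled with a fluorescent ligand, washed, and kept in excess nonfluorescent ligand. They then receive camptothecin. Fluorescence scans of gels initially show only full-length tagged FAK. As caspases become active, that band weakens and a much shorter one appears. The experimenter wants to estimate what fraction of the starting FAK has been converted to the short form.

In general, a small band equals its starting amount, plus cleavage, plus synthesis, minus decay. Synthesis can mislead on antibody blots, because DNA damage may induce FRNK, a separately transcribed protein matching FAK's C-terminus, while FAK independently declines.

Here, anything made after labeling binds nonfluorescent ligand, so synthesis contributes no signal. The starting amount is also zero, leaving cleavage minus decay. Each labeled molecule carries one dye, so the usual calculation holds. Load equal culture fractions and take converted fraction = short-band fluorescence / initial full-length fluorescence. Any fragment decay makes this a lower bound.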